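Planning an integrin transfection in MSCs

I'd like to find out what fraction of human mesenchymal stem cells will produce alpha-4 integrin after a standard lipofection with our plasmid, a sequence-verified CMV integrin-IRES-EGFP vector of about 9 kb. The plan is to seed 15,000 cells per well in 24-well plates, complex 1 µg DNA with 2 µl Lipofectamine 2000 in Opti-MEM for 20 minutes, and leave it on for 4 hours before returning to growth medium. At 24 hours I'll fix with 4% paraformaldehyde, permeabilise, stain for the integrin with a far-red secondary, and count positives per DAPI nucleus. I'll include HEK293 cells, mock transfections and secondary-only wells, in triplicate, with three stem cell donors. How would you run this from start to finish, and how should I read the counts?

The far-red signal will report any accessible alpha-4, whether endogenous or plasmid-derived, at the surface or inside the cell. MSCs can carry some of their own, depending on source and donor, so even a failed transfection could give positives. Those would also appear in your mocks, however, and would obscure the result only if they rivalled CMV-driven expression. EGFP provides a cross-check, although expression downstream of an IRES can be dim.

Could the 9 kb construct prevent expression? Larger plasmids generally transfect less efficiently, but this size is routinely usable, and a complete block is unlikely. Any size penalty also belongs in your answer, because you are asking about this particular plasmid. It would mislead only if you generalised to all DNA transfection of MSCs.

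The dose is fairly heavy for 15,000 cells, so some may detach, and DAPI can stain DNA complexes as small specks. Count only intact, nucleus-sized objects and compare cell numbers with the mocks.

I would run it as planned. Seed early-passage cells the day before in antibiotic-free medium, dilute DNA and lipid separately in Opti-MEM, combine for 20 minutes, and apply for 4 hours. At 24 hours, fix for 10–15 minutes, permeabilise with 0.1% Triton X-100, block, and stain with an antibody validated for fixed cells. Image DAPI, EGFP and far-red in preset fields at fixed settings. Use secondary-only wells to check background, and set each donor's threshold near the 99th percentile of its fully stained mock.

Report the positive fraction minus the mock fraction for each donor, alongside cell recovery and EGFP agreement. I expect many positive HEK293 cells and a small minority of MSCs, roughly a few percent and possibly near zero. With HEK293 working, a low count is a valid measure of how many surviving MSCs make detectable extra alpha-4 under this protocol. It does not establish surface display.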